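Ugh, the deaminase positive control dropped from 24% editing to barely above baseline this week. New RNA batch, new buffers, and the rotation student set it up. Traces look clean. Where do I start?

Start with the new buffers, after ten minutes going through the student's actual volumes and tubes with them. My first guess is extra salt or a dilution slip, such as a 10× stock used as 1×. If this is purified rat APOBEC1, even 75 mM NaCl or a room-temperature incubation can wipe out the signal. That may not hold for every construct, so check yours against about 20 mM at 37 °C, counting salt from the enzyme and RNA stocks. Also look for wrong pH, missing DTT or added EDTA, and confirm the enzyme aliquot and incubation temperature. Clean traces only show that the RT-PCR and sequencing worked.

Then set up four reactions yourself with one enzyme aliquot, covering old and new RNA in both old and new buffer, plus a no-enzyme control. Have the student duplicate the old RNA and old buffer reaction alongside you. If the old reagents are gone, make buffer from independent stocks and borrow some proven RNA.

If failure follows the buffer, remake it with fresh DTT and check the pH, remembering that Tris drops about 0.3 units between room temperature and 37 °C.

If it follows the RNA, suspect leftover template DNA, assuming it was transcribed in vitro. That amplifies beautifully and dilutes the edited signal. A no-RT PCR on this week's sample will check this today, and another DNase treatment and cleanup should fix it. Otherwise, remeasure the RNA by Qubit, check it on a denaturing gel and repurify it to remove carried-over salt. Repeat any heating and snap cooling used for the old batch, since folding can hide the target.

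If only the student's reaction fails, walk through the setup together, watching for sub-microlitre pipetting and enzyme being vortexed or left warm. A master mix helps.

If everything fails, try an untouched enzyme aliquot and check the incubator. Reamplify an old positive cDNA with fresh PCR reagents too, because contaminating unedited amplicon can mask perfectly good editing. If everything works, it was probably a one-off setup error and you can carry on. Either way, freeze a few single-use sets of working RNA and buffer for next time.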